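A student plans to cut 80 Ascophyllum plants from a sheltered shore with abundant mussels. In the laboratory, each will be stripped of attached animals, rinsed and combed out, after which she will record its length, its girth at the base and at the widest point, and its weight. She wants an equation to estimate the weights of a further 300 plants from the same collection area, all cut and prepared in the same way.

**1. Under what conditions can the widest girth mislead?**

The concern is with fouled plants measured where they grow. Field experience suggests that mussels enlarge that girth and make heavily settled shoots hard to separate intact. In permanent plots, changing settlement could then pass for changing biomass, which is a reason to record circumference near the holdfast.

**2. Do those conditions apply to her plants?**

They do not. Every plant is cut, cleaned and untangled before the tape goes around it, so the reading reflects seaweed alone. That is true of both the calibration plants and the further 300, and none has to survive for another census.

**3. Which equation should she fit?**

She should use the usual predictor, length × maximum circumference squared. For harvested Ascophyllum, it has about half the log-scale scatter of length × basal circumference, so switching would lose precision for no benefit. She should regress log mass on log(length × maximum circumference²), then apply that equation to the remaining plants, back-transforming with a bias correction.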